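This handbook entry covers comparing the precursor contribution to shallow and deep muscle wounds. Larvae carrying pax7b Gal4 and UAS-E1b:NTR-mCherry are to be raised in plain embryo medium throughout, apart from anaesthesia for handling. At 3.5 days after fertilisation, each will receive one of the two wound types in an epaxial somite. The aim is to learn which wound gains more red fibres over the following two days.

1. Count newly red fibres as precursor contribution in the ordinary way. Fibres do turn red briefly and misleadingly when larvae are wounded after nitroreductase ablation, but that requires metronidazole treatment. These fish stay in plain medium, so they carry the enzyme without undergoing ablation, and the usual readout holds.

2. Take a 3D stack of the chosen somite before injuring it. Many superficial fibres can be red already, and they must not be scored as new.

3. Make the wound and keep each larva in its own well, so that its later images can be matched to its baseline.

4. Image the same somite two days later with the same settings. A change in laser power or gain would alter which fibres look labelled.

5. Record the fibres that are red now and were not red at baseline. Describe this number as the contribution of labelled precursors, because repair by unlabelled cells is not measured.

6. Compare shallow and deep wounds directly on that number, with no correction for transient label.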